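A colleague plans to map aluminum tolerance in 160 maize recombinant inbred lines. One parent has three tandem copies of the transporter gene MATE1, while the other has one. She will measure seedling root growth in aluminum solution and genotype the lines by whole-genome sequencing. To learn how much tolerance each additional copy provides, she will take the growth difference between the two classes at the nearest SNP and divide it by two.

Dividing by two assumes that every line has the same number of copies as the parent that supplied its SNP. That assumption fails at plasmepsin II/III in malaria parasites, where offspring often inherit the flanks with fewer copies. This does not establish similar behavior at MATE1, but she will already have reads, so counting costs little.

For each phenotyped line, she should divide mean depth over the repeat unit by mean depth over nearby single-copy sequence, excluding the transposons that crowd the maize genome. She should then plot the estimates by SNP class. Were the class means only one copy apart, her calculation would give half the true effect of a copy, assuming a linear response.

If another locus has a major effect, she should tabulate copies against its genotypes and estimate the MATE1 effect, with a confidence interval, within each. A modest or background-dependent effect can escape a scan even when an array is stable.

If the counts sit at one and three as predicted, she can keep her SNP calculation. If they vary within classes beyond measurement noise, she should regress root growth on measured copies.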